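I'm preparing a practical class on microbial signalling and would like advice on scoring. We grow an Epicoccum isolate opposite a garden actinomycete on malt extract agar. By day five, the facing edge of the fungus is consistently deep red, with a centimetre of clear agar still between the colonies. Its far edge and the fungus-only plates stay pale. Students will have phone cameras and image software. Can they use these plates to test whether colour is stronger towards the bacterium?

Yes, keep the malt agar. Feeding each partner from a plug in otherwise nutrient-free agar is useful when heavy fungal growth leaves the response faint or invisible. Your fungus colours strongly across a gap, so growth is not hiding it.

Have students confirm the gap under magnification and photograph the plates with fixed lighting and exposure. They should measure redness in equal areas on the near and far edges, subtract far from near, and compare that difference with the fungus-only controls, counting each plate as one replicate.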